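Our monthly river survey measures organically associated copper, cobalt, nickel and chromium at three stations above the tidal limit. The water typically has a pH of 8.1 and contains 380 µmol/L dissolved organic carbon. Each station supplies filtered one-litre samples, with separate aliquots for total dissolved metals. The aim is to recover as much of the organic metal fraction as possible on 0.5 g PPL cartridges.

1. Acidify to pH 2 with trace-metal-grade HCl and confirm by measurement. This step matters most. Natural pH looks gentler, but it leaves most ligands charged and unretained. Acid breaks some complexes while capturing roughly fourfold more organic matter, giving about double the copper and nickel, quadruple the cobalt and tens of times the chromium.
2. Condition with methanol and then 0.01 M HCl to wet the sorbent and match the sample.
3. Apply the water slowly, allowing at most 0.5 mmol carbon per cartridge to limit breakthrough.
4. Wash out salts with two cartridge volumes of 0.01 M HCl, then dry with nitrogen.
5. Elute with at least 2.5 mL methanol, weighing it to establish the volume.
6. Evaporate a portion to remove all methanol. Sonicate it for 10–15 minutes in rhodium-spiked 1 M nitric acid for ICP-MS.
7. Subtract procedural blanks, which can be substantial for chromium.
8. Record results as PPL-extractable at pH 2, because acid may alter speciation. Verify the gain once with replicates at both pH values, since rivers differ.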